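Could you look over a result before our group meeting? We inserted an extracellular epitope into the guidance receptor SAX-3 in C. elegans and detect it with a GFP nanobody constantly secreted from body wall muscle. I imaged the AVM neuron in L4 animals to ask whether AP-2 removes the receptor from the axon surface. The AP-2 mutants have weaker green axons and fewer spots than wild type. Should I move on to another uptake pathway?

Stay with AP-2, because your result fits reduced uptake. Wild-type axons may owe most of their glow to internalized nanobody that has escaped quenching and destruction. Mutants would lose that reservoir.

Begin by totaling spot fluorescence against diffuse fluorescence in wild type, and test the spots for RAB-7 overlap. If internal signal is, say, twice surface signal, a complete block causes dimming unless surface receptor at least triples. Then check expression and somatic retention with a cytoplasmic red tag, and verify muscle secretion. Precedent is slim, so establish this for SAX-3 itself.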